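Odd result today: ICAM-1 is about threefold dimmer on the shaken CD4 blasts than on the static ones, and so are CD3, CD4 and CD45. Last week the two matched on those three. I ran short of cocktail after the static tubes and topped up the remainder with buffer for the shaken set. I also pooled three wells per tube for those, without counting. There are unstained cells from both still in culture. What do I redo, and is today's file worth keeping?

Redo the staining, since the cultures are probably fine. Diluted cocktail on up to three times as many cells is the likely reason all four markers fell together.

- Count both cultures and take equal numbers, say 200,000 cells per tube.
- Stain both in the same volume from one fresh master mix, made with 10 to 20% extra and including a viability dye.
- Acquire them together at the same settings, gating on live singlets.

If CD3, CD4 and CD45 match again, any remaining ICAM-1 drop is probably real, as shaking can itself lower ICAM-1 and CD25 on CD4 blasts. That varies between labs, so check that it repeats in identical plates with another donor.

Keep today's file, annotated with both changes. The static data are usable, but don't compare intensities between the sets or normalise to CD45, because each antibody responds differently to dilution.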